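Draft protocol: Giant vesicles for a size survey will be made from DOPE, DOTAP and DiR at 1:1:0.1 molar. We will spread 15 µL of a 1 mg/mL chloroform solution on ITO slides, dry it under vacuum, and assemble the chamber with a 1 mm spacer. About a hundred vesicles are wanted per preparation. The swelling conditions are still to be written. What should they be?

Comments: The label makes up nearly 5 mol% of this film, enough to count as a building material. Such an ingredient can change the structure that a mixture adopts, so conditions chosen from the melting points of the other components may mislead.

Here the dye promotes connections between bilayers from about room temperature upward, which probably stops them from separating. Borrowing the DOPC conditions would leave essentially nothing to survey. Blaming the charge would cost further days, since plasma cleaning and a stronger, faster field yield only a few multivesicular objects that do not sink.

This mixture needs cooling. Choose a temperature at which it is lamellar with the dye included, rather than merely fluid:

1. Clean the slides with nitrogen plasma before spreading, and dry the film for 15 minutes.
2. Fill with 150 mM sucrose and swell for three hours with the chamber at 3 ± 1 °C.
3. Step the amplitude up from the DOPC setting in cold runs, recording size as well as yield.
4. Transfer to osmotically matched glucose on avidin-coated glass, wait 30 minutes at 20 °C, and measure only sedimented vesicles.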